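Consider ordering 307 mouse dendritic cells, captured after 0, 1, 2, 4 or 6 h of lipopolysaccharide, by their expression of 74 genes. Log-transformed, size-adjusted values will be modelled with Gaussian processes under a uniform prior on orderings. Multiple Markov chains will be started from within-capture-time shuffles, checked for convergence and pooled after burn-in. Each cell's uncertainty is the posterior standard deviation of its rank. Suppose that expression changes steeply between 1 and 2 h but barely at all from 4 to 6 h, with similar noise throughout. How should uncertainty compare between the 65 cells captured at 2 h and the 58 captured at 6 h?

A Gaussian process favours orderings in which expression varies smoothly. Where expression changes steeply relative to noise, moving a cell far spoils the fit, so its rank is tightly constrained. On a plateau, cells can exchange places at almost no cost.

Could starting the chains in capture-time blocks create the contrast? The prior does not enforce those blocks, and converged chains forget their starts. Even if some separation lingered, the blocks are similar in size and shuffled internally, so they would give similar uncertainties by themselves: a random rank among 65 cells has a standard deviation of about 19, against 17 among 58. Lingering separation would mainly stop the 4 h and 6 h cells from mingling, understating the late uncertainty.

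The 2 h cells should therefore have clearly smaller rank standard deviations, especially those still on the steep stretch. The 6 h cells can wander across the whole late plateau, giving values up to roughly 35 if it holds about 120 cells. They are confidently late, but their order is poorly determined.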